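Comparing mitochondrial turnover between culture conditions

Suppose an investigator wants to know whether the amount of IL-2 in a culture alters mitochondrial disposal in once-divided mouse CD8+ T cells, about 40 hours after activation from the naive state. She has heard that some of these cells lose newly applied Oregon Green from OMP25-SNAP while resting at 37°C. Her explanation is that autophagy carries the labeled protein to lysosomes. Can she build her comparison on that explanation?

Read every culture immediately after washing, because all later loss must be measured against that starting value. Essentially all live, once-divided cells begin positive, whereas those with little old label have lost the green signal after two hours or more. A late reading alone confuses rapid disposal with a lack of synthesis.

Her explanation is sound for this system. Autophagy drives the loss, bafilomycin A slows it, and autophagy-deficient cells largely keep their label.

She should finish washing at 4°C as a precaution and confirm that the starting signal clearly exceeds tag-negative and freshly blocked controls. Aliquots then go directly to 37°C with 20 nM bafilomycin A or vehicle for readings at 30 and 60 minutes. Two hours with and without 1 µM CCCP provides a positive control for loss.

Within each old-label subset, S(t) is the green median minus the time-matched tag-negative median, and retention is S(t)/S(0). Greater retention with bafilomycin indicates lysosome-dependent loss, even when protection is incomplete. She should proceed, comparing these paired retention curves across IL-2 conditions.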